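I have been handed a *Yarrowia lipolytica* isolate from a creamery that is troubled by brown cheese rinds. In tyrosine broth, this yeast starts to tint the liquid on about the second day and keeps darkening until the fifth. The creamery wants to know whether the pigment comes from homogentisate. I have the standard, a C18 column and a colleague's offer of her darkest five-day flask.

That flask has been browning for three days, so its free homogentisate could be gone even if it supplied all the pigment. Colour can keep deepening as oxidation products polymerize, and a blank trace would tell me little. I will start fresh cultures and sample at the first visible tint, clearing, acidifying and freezing the supernatant immediately. The evidence for a brief peak comes mainly from one bacterial strain, so I will check this yeast by also sampling before and after the onset, at intervals of 12 h or less.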